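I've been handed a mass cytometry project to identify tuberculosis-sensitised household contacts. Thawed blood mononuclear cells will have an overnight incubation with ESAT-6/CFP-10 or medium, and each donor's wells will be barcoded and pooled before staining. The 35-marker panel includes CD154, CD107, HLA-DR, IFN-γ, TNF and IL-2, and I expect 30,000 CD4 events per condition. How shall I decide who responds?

Instrument drift would be most people's concern, but pooled wells are acquired together, so it affects both alike.

What matters more is that some of my possible readouts are expressed without any antigen. With limited events, a rare signal gets lost in the sampling error of such a baseline. Subtraction leaves that error behind, together with any general activation from the stimulus, and either can masquerade as a response.

CD154 and CD107 both can have high background in overnight fluorescence assays. There, CD154 alone can greatly overcount sensitisation, although labs disagree and the explanation is open. I suspect metal tags would change little, so I might label too many contacts sensitised. Heavily exposed people may also have real responses without IFN-γ, so I shouldn't discard those cells as artefact.

I'll record CD154-only cells as being of unconfirmed specificity, and make calls on CD4 cells with any of IFN-γ, TNF or IL-2. I'll fit the MIMOSA mixture model to positive and total counts, accepting donors only with a false discovery rate of at most 0.01 and a stimulated frequency at least three times the control. First, though, I'll run community donors with positive and negative interferon-gamma release assays, to check which readouts separate them on this instrument.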